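A microbiologist who finds an extra ribosome peak after drug treatment naturally assumes that assembly has stalled. Yet long, cold exposure to vancomycin, a cell-wall drug, can yield a particle that sediments with true precursors, possibly because cells burst.

A plant geneticist likewise trusts a PCR band of wild-type size. But when insertions interrupt both copies of a locus, the primers may copy a related locus of equal length, suggesting an intact allele where none remains. In both cases, one position has two possible occupants.

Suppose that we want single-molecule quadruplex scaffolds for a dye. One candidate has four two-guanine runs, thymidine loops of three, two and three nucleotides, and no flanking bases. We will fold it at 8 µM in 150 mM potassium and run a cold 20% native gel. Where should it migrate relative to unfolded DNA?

Here too, position must vouch for identity, although different objects can travel equally far. The zone behind unfolded DNA corresponds to the precursor peak, and dimers are its expected occupants. However, loop topology alone puts one monomer, the anticlockwise chair, there too. Limited evidence links these loops to that fold, so expect a slightly retarded band, which could get a good scaffold discarded. Unlike the stray PCR product, it cannot be exposed by sequencing. Count its strands as follows.

1. Heat and cool at 0.2°C per minute near 8 µM, reading 295 nm. Matching curves support a monomer.
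2. Record imino NMR. Look for eight peaks with several above 12.0 ppm, since multimers lie mostly below 11.7.
3. Transfer into D2O. Two-tetrad monomers lose these signals immediately.
4. Dilute DNA and potassium tenfold, separately. Monomer peaks gain relative intensity, and multimers seen at 400 µM may be negligible on the gel.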